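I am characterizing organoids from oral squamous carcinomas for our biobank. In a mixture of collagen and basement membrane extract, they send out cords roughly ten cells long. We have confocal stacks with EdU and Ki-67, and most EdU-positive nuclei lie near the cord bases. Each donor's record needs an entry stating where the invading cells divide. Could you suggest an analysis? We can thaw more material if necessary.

Your images record where cells stood while copying DNA. Those cells would have divided several hours later, and neighbors in a cord trade places in the meantime. When the trades favor forward movement in G2, divisions occur ahead of the EdU peak. The tip can then rank last for labeling and first for division. Findings vary among laboratories, so test this for each donor.

Begin with new cultures, adding phospho-histone H3 and cyclin B1 to your panel. The first identifies M, and cytoplasmic cyclin B1 without it identifies G2. Skip two-color FUCCI, which would add rearward S cells to forward G2 cells and blur both patterns.

Your most informative plots will be G2/S and M/Ki-67 against rank from the tip. They should be horizontal if nobody moves and phase timing is uniform. Higher values in front point to drift, even when many leaders are resting. Keep the raw fractions too, and base the provisional biobank entry on the raw mitotic fraction.

Then sort G2 cells by age, fixing directly after EdU exposures of 15 to 120 minutes. Drift leaves the newest, labeled G2 cells near the S zone and carries older, unlabeled ones outward. Bear in mind that some of the newest may really be in late S.

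Confirm the entry by filming and counting divisions per cell-hour at each position, which excludes slow mitosis. Pool around a hundred tracks, aligned backward from division, and average signed velocity relative to the advancing tip. Forward bias should appear only in G2.

Finally, see whether that bias explains the mitoses. For each phase fraction, solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip. Tracks supply diffusivity D and velocity V, including a negative G2 contribution. Use phase durations for transition rates, produce two cells per mitosis, fit local cycle entry to EdU, and compare the predicted mitotic profile with yours.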